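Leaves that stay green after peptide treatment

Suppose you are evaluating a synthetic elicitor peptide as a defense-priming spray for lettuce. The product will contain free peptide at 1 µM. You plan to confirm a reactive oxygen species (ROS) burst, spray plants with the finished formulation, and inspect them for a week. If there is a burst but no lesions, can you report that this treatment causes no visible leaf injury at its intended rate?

Most people would first compare sprayed plants with plants given the formulation minus peptide, and that is the right test here.

Green leaves can mislead when the aim is to find which part of a protein suffices for cell death. In *Nicotiana benthamiana*, a segment of the elicitor SGP1 gives ROS without obvious death as a free peptide, yet kills visibly when joined to a carrier protein. Your question, however, concerns the free peptide at 1 µM, exactly as it will be applied. What those residues might do on a carrier would not change the answer, so there is no fusion to make.

Assign plants at random to the product or the blank, and spray them as a grower would. Use the same peptide batch for the ROS assay so that you know it is active. Score yellowing, spotting and collapse without knowing which plants received which spray.

If treated plants look as healthy as the controls, report no visible injury at the intended rate under the conditions tested.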